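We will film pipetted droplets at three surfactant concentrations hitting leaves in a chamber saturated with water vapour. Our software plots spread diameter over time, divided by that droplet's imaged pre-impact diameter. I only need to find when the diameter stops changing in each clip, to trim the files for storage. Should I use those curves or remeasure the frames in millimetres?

Evaporation is the obvious worry, but your saturated chamber makes it negligible during an impact.

A subtler issue is scaling by something that may vary with formulation, which can manufacture differences between groups. Ratios have such traps elsewhere: one plant hormone reporter suggests extra signalling at the shoot tip's centre even when built to ignore the hormone, and nobody knows why. With pipetted droplets, bubbles become commoner as surfactant rises, enlarging the imaged diameter and depressing the spreading factor.

To mislead you, though, that error needs a comparison of heights between curves. You want a time within each curve, and dividing every point by one constant cannot move the start of a plateau.

Use the existing curves. Find where each levels off relative to its own final value, leave your usual margin, and trim there.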